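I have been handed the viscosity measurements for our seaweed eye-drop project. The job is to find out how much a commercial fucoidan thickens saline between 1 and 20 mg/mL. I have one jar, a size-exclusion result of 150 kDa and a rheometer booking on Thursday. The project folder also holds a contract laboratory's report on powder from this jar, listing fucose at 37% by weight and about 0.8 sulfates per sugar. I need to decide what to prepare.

The contract report describes this very jar, and it shows plenty of both fucose and sulfate. That settles what I am dissolving. With only the 150 kDa figure I would have held off, since something sold as fucoidan can yield a convincing size while lacking the polymer. An independently characterized lot needs no second round of testing, though. I will prepare 1, 2, 5, 10 and 20 mg/mL solutions, let them dissolve fully and record flow curves at a fixed temperature alongside plain saline.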